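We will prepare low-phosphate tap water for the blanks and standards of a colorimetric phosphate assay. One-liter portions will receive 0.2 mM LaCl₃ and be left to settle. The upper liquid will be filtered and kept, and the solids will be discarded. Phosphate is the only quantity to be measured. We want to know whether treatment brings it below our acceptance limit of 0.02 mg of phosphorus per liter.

The analysis will use a direct comparison of phosphate before and after treatment.

Lanthanum flocculation needs an extra check when its purpose is to collect bacteria. In that use, good capture in autoclaved tap water can conceal a lack of enrichment in non-autoclaved water, so capture is compared with and without 20 mM sodium bicarbonate. Here the solids are discarded and no organisms are measured. Bacterial capture has no bearing on the outcome, and the phosphate reading itself shows whether treatment worked.

We will treat three separate liters and measure filtered portions of each before and after treatment, calibrating against standards in purified water. Percentage removal will be 100 × (initial concentration − final concentration) / initial concentration. Readings below the quantification limit, which must lie beneath the acceptance limit, will be reported as such. A known phosphate addition to each treated portion will check for interference with color development.

We will use lanthanum alone as planned and accept each batch that falls below 0.02 mg per liter and passes the interference check.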